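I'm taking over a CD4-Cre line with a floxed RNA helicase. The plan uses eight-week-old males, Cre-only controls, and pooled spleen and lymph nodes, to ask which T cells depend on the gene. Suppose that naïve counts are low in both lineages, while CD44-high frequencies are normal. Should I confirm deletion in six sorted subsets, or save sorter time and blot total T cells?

Cre toxicity comes to mind, but the Cre-only controls cover that. What bothers me is the idea of a compartment looking untouched while its supply fails. A self-renewing pool can keep its appearance while its membership changes, because cells spared a damaging alteration outgrow the others.

My spared cells would be the few that pass through the thymus undeleted, then expand and raise CD44. A total blot would average them with the mutants. I could dismiss the residual band as contamination and wrongly decide that memory cells can do without the helicase.

So I'll sort, with refilling as my first hypothesis. Eight weeks isn't too young for it, and normal frequencies don't rule it out. I need naïve, CD62L−CD44+ and CD62L+CD44+ cells from both CD4 and CD8 lineages, with floxed-versus-deleted PCR on each, and qPCR if both bands show. If the CD44-high cells have kept the gene, I'll write that mutants fail to persist or compete, and claim nothing about their forming memory.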